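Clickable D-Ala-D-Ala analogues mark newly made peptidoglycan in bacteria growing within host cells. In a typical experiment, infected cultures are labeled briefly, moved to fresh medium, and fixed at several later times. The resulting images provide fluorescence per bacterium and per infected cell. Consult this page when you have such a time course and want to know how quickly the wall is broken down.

1. Treat the existing curve as net retention. Probe left inside cells can continually relabel a short-lived wall, giving constant totals and apparent dilution by growth.
2. Choose a quick, reversible synthesis inhibitor and prove that it stops labeling when supplied with probe, because everything else depends on this. Avoid β-lactams, which allow incorporation, and D-cycloserine, which boosts it.
3. Run inhibitor, vehicle and excess D-Ala-D-Ala chases side by side, since unlabeled competitor may barely reduce relabeling. Fix at 0, 5, 15, 30, 45 and 60 minutes, then every hour, to catch early decay.
4. Withdraw the inhibitor from duplicate wells after an hour. Signal reappearing 30 to 60 minutes later without fresh probe demonstrates an internal supply.
5. Rule out lysis and drug artifacts with a counterstain, a viability test and another inhibitor.
6. Model blocked, background-corrected fluorescence per infected cell as A·exp(−kt) + C. The half-life, ln(2)/k, applies to arrested synthesis, because inhibition may alter breakdown.

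Evidence for rapid masked turnover comes from *Chlamydia*, so compare the chases in your own species.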